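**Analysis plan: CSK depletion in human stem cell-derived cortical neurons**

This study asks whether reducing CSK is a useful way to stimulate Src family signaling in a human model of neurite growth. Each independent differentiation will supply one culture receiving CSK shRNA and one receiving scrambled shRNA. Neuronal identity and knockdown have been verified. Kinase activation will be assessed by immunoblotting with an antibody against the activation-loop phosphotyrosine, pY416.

**Rationale.** Whole-lysate pY416 may understate activation because CSK acts mainly at the plasma membrane, while lysates also contain internal kinase that is probably unaffected. The primary measurement will therefore use surface-associated material.

**Samples.** Intact cultures will receive 0.5 mg/mL sulfo-NHS-biotin for 30 minutes at 4°C, followed by glycine quenching and extraction in 1% Triton X-100 with protease and phosphatase inhibitors. Extraction will exclude SDS so that unlabeled kinases co-purify with biotinylated proteins. Input will be reserved before streptavidin capture, and both fractions will be blotted together at fixed, unsaturated loads.

**Endpoint.** For each culture, R equals pull-down pY416 divided by input pY416. Each differentiation contributes one value, knockdown R / scrambled R, to a one-sample t test against one.

**Interpretation.** Both signals will also be reported individually. Increased pull-down signal with stable input will support local activation. Total SRC and FYN in pull-downs will assess recruitment, and no-biotin samples will define background.

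**Uncertainty.** Existing support is limited to mouse neurons. A pilot will establish replicate needs and whether whole lysates suffice in these cells.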